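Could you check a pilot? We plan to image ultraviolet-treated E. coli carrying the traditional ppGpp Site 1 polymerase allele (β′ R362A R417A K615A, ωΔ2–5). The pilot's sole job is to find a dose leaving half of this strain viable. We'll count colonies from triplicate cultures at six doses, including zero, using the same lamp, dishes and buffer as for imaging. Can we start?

Doses often transfer badly between setups, but yours are identical. A nominally dead component also gives me pause, since it may still be active. In fly larvae, one nerve glows despite a repressor meant to keep it dark, for unknown reasons, and gets miscounted.

Leftover activity misleads when a conclusion assumes there is none. Your allele spares most of the guanine pocket and may still bind ppGpp. It understates Site 1's role in survival, whereas β′ K615A I619A D622A Q623A approaches ppGpp-null sensitivity. But you want a dose for the very strain you are measuring, and whatever protection it retains is already included in its colony counts.

Go ahead as written. Normalise to the unirradiated counts, plot log survival against dose, and interpolate the 50% point.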